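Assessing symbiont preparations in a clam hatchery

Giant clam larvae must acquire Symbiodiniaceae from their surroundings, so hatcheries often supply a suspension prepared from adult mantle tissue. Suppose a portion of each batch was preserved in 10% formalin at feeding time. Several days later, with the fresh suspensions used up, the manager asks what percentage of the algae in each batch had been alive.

Stain the preserved portions with trypan blue. Symbiodiniaceae that were living when placed in 10% formalin reportedly stay golden-brown, whereas those already dead turn blue. Simply counting undamaged cells would probably flatter a poor batch, because death need not alter a cell's outline.

Homogenize for about five seconds with fumes contained, and strain through 120 µm and then 20 µm mesh. Add two parts 0.4% stain to three parts filtrate. After five minutes, make eight brightfield hemocytometer counts with a 20× objective, including only round 6–12 µm cells with a pyrenoid or accumulation body. The percentage alive at feeding is 100 × brown/(brown + blue).

This use of the dye has had little testing. Verify it on healthy symbionts, heat-killed symbionts and known blends, all fixed, stored and handled like the batches. Resort to reporting intactness only when these controls fail to separate. The result says nothing certain about the capacity to divide, and it cannot be presumed valid after long storage or with another preservative.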